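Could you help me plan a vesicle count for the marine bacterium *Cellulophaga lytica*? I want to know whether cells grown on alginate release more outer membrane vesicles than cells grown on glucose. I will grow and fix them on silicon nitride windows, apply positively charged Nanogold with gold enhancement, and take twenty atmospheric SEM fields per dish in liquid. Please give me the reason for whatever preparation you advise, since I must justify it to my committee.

Add a modified NCMIR counterstain after enhancement. In *Flavobacterium johnsoniae*, gold alone gives sharp cells but indistinct released vesicles, and counterstaining makes them countable.

Work in a fume hood, rinsing with double-distilled water between treatments. Wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4. Apply 2% osmium tetroxide with 1.5% potassium ferricyanide in that buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). Image in glucose solution.

Tell your committee that the benefit rests on visual comparison, and that nobody knows why gold shows vesicles poorly. Osmium stains lipids, so extra membrane contrast may explain the improvement, but that is unproven.

Whether *Cellulophaga* behaves alike isn't established, so first image a vesicle-rich strain both ways and stain a medium-only blank. Use negative-stain TEM if the blank has particles or neither preparation shows vesicles. If vesicles appear only after counterstaining and the blank is clean, counterstain every dish for both carbon sources.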